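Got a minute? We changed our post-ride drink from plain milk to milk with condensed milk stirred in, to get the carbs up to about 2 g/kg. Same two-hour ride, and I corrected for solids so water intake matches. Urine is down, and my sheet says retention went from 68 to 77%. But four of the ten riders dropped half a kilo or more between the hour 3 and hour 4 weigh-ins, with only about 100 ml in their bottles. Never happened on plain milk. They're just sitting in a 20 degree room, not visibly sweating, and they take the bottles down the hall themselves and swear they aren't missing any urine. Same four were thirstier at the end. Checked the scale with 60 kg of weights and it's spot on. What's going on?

My bet is that those four are having diarrhoea down the hall. They can truthfully say they haven't missed any urine, because stool is a separate question. Sitting quietly costs only about 30 to 50 g an hour, leaving roughly 350 g or more unexplained.

Condensed milk adds lactose as well as a lot of sucrose, which could push riders who just cope with plain milk past what they can absorb, especially after hard exercise. Unabsorbed sugar holds water in the gut, and that fits the timing, the low urine and the thirst. Ask each rider privately about bowel movements, including after they left, and about cramps, bloating and vomiting. To confirm it, weigh them immediately before and after every toilet visit and subtract the urine. An ordinary bowel movement is usually only 100 to 200 g. Spilled or uncollected urine is the runner-up, so if they report no stools, use larger containers and have them handed straight over.

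Don't trust the 77% yet, because intake minus urine counts stool water as retained. Four riders losing an extra 400 g averages 160 g across ten. At 75 to 90% water, on a two-litre intake, that would be six or seven of your nine points. Recalculate both conditions from body mass, allowing for drink solids, and look at the four and the six separately. Even that overstates hydration while fluid is still in the gut, although some benefit may be real, since extra carbohydrate slows emptying and delays urine output.

For the next run, go back to the plain milk volume they tolerated and add the carbohydrate as maltodextrin, split into portions over at least an hour. Pilot it on those four once they're well, with stools and gut symptoms on the record sheet for both drinks. If it persists, use lactose-free milk in both arms, then try reducing the carbohydrate to about 1 to 1.2 g/kg. If they confirm diarrhoea, log it as an adverse event and make sure they rehydrate before leaving in future.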